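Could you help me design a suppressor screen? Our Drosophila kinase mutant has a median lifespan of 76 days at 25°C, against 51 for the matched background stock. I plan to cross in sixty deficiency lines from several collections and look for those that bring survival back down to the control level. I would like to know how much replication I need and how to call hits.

Use at least three independent cohorts and call hits by ANOVA on their medians, corrected for multiple comparisons. First, though, establish that there is longevity to suppress. Your mutant lives as long as a healthy wild type can, while 51 days is suspiciously short. Silent Nora virus infection is common, and in a control it may create an apparent extension of 30–60%. Incoming deficiency stocks could also infect your crosses and pass for suppressors.

Check every stock by RT-qPCR, sampling adults at least three weeks old and including positive and host reference controls. If anything is positive, bleach embryos from all lines (3%, three minutes) and rinse twice for a minute in distilled water. Supply fresh food or cultured gut bacteria. Never seed vials with untested control feces, which could contaminate the entire screen. Retest after at least two generations, segregate the clean lines, and sample aged flies from each cohort to catch reinfection.

The size of this artifact is not firmly established, so remeasure your original pair once it is clean. Launch the screen only if the advantage persists and genetic rescue reverses it.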